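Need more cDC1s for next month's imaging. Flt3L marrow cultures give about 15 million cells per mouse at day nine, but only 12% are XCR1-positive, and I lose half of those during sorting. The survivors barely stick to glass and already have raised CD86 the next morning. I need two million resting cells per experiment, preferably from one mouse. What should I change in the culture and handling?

I'd switch to Notch co-culture, since you start with only 1.8 million cDC1s before sorting.

- After three days in 100 ng/ml Flt3L, transfer cells onto mitomycin-treated OP9-DL1, maintain Flt3L and harvest around day seven or eight. Without feeders, try iCD103 cultures (Flt3L plus GM-CSF, 15 to 16 days), checking XCR1.
- Replace sorting with magnetic depletion of B220-positive and SIRPα-positive cells. If you must sort, use a 100 µm nozzle and collect into complete medium.
- Image the same day, because handling and overnight culture both raise CD86. Pipette gently and use low-endotoxin reagents.
- Settle cells on fibronectin-coated glass (10 µg/ml) for an hour, or use poly-L-lysine for fixed imaging.

Pilot one mouse now, checking CD86 before enrichment, afterwards and after plating to locate any activation.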